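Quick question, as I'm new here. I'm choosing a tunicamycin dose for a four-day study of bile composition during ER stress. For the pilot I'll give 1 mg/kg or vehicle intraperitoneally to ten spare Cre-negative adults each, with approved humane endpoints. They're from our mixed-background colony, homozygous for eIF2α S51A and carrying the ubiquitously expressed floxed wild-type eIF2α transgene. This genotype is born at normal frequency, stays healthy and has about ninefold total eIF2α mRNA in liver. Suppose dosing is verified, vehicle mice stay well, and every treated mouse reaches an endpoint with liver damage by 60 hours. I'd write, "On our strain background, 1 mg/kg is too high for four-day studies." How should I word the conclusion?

With dosing verified and the vehicle mice well, I can set aside a dilution error, the solvent and the injection itself. Ten out of ten is also too consistent to be bad luck, and liver damage fits tunicamycin. The dose would clearly be too high for these animals. What I doubt is whether "strain background" names the reason, particularly as ordinary mice generally recover from 1 mg/kg.

I am tempted to treat Cre-negative mice as wild type. They have no recombinase toxicity, and the loxP sites should be silent. But both endogenous eIF2α alleles encode a protein that cannot be phosphorylated at serine 51, and all the regulatable protein comes from a transgene. Phosphorylation at that site is how PERK slows translation during ER stress, so the engineering lies directly in the pathway that protects against this drug.

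Does the rescue make that irrelevant? Normal birth frequency and good health show that it suffices for everyday life, but they do not test a severe challenge. Ninefold mRNA does not establish normal regulation either, since it tells me neither the protein level nor the share of eIF2 complexes containing the mutant subunit. The wild-type protein may dominate and inhibit eIF2B adequately once phosphorylated. Equally, excess free subunit or uneven transgene expression could leave hepatocytes with an abnormal response.

I cannot blame the genotype outright, because the mixed background or the potency of this tunicamycin lot could also explain the outcome. The vehicle group separates none of these, and there are no treated wild-type relatives. The sentence therefore has to stay with the animals actually tested.

I would write, "In Cre-negative, homozygous eIF2α S51A mice carrying the floxed wild-type transgene on our mixed background, 1 mg/kg intraperitoneal tunicamycin brought all ten to humane endpoints with liver damage by 60 hours and is too high for four-day studies. The engineered genotype may increase sensitivity; wild-type mice of this background were not tested." I am sure of that limited conclusion, while the genotype's contribution remains an unproven risk.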